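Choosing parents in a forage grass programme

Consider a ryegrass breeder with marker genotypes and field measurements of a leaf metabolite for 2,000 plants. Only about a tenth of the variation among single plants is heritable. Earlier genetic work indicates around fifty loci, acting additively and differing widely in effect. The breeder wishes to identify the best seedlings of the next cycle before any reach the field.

Noisy records and additive gene action seem to call for GBLUP, but the number of loci is a better guide. GBLUP's common prior variance for markers makes its accuracy nearly indifferent to that number. A random forest splits preferentially on markers near large QTL, so it does well when loci are few and deteriorates as they multiply. At about 50 QTL it can come out modestly ahead, especially with 1,000–2,000 records and heritability near 0.1.

These expectations come from livestock simulations and need checking in grass. Simulate the breeding population with nested sets of 50, 100 and 5,000 QTL, varying population size and heritability. Reserve one replicate for tuning. Train both models on each of about 20 further replicates, and correlate their predictions with the seedlings' true breeding values. Average the within-replicate differences and attach a standard error.

A clear lead at 50 QTL supports using the forest here, provided the estimate of locus number is sound. Bayesian variable selection deserves the same test, as it too benefits from having few loci to find.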